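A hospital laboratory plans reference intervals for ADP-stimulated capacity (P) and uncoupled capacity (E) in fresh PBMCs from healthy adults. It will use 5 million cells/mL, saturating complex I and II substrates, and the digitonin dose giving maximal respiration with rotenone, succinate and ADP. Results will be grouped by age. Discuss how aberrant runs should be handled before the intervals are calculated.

**Model answer:** Every run inherits a setting optimised under conditions different from those of the final assay. If that setting is unsuitable, the whole distribution shifts, and an outlier rule cannot identify a bias shared by the bulk of the data.

The inherited setting is the digitonin dose, chosen without observing E. In PBMCs, the succinate and ADP titration is biphasic, and its maximum overshoots the appropriate dose. For reasons not established, E then falls below P, although electron transfer capacity cannot really be less than a rate it has just sustained. The interval for E would be too low, so patients with real deficits might be classed as normal. Discarding the worst runs would simply favour donors whose cells tolerate digitonin.

The laboratory should therefore choose its dose again before collecting reference data. It should perform full runs at 2, 3, 4, 5 and 6 µg/million cells, omitting oligomycin and avoiding FCCP overshoot, since either can also lower E. Insufficient digitonin underestimates P, while excess depresses first E and then both. The right dose gives E/P nearest 1 with both rates still high.

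With that dose fixed, it should flag runs in which E/P or P/E is below 0.8, and report any exclusions alongside the intervals.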